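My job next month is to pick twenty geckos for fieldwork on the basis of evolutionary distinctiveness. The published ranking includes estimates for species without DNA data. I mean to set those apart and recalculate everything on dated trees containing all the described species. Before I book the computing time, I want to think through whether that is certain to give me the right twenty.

Most people would first sort the published column and perhaps recheck the borderline names. That could miss a deserving gecko far down the list, since imputed scores can be substantially low as well as high, depending on the method. Labs disagree in their results, so I need to see what happens in geckos themselves.

Recalculating is the right course, but it carries no guarantee: positions assigned to unsequenced species by PASTIS and MrBayes are still estimates.

I'll note the original imputation method and start from the best-sampled phylogeny. For each completed tree, I'll sum L/n from root to tip, L being branch length and n the number of descendant species, then rank the medians. Geckos sequenced since publication will be my most informative comparison. If only imputed scores change, I'll reassess those species. If the others change too, I'll inspect dates, sampling and taxonomy.

Where a place hangs on an uncertain position, I'll seek a reliably dated split from the nearest living relative. I'll admit the gecko if that age exceeds my cutoff, and otherwise list it as unresolved.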